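Plate counts after antibiotic treatment are meant to tell us how many bacteria survived. However, fast-growing cells treated with ampicillin in minimal medium may recover in that liquid yet fail on rich agar, possibly because damaged walls cannot withstand the move. Most survivors can go uncounted.

The plate asks for survival plus something more, and any test built that way underreports.

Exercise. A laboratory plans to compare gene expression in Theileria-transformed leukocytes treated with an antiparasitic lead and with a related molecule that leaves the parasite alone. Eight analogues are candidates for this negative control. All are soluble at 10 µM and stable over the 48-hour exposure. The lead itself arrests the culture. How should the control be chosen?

Solution. Picking an analogue that lets the culture grow would treat one absent response as proof that nothing happened, which lets quieter effects through. Parasite reduction is the counterpart of bacterial survival, and host arrest is the colony that may never appear. An active analogue could become the control, cancelling real expression changes out of the comparison.

Changing the medium helps with the bacteria, but here we must change which organism we count. Leukocytes can grow normally for days despite parasite losses similar to those under buparvaquone. Test all eight alongside vehicle and 50 ng/mL buparvaquone, then stain for DNA and H3K18me1. Score at least 50 cells per condition in three experiments, and choose an analogue that matches vehicle in parasite nuclei per cell as well as in host numbers.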